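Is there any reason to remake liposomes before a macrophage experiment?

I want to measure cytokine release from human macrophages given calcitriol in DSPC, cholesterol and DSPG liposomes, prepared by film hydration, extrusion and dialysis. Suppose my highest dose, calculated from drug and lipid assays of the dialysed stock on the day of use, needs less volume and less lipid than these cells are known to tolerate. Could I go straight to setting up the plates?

Only about 2% of film-loaded calcitriol stays with cholesterol-containing DSPC liposomes through extrusion and dialysis, with either DSPG or DPTAP as the charged lipid. That causes trouble when someone calculates doses from the drug put into the flask, or when the stock is so weak that the top dose brings too much lipid or buffer with it. The usual fix is to use DOPC, which retains about 60% at much the same size and zeta potential, and to dose by assay.

Your doses already come from an assay of the dialysed stock, so whatever was lost in preparation is accounted for. Your top dose also fits within what the cells tolerate. Remaking the batch would solve nothing for this experiment, and you can set it up in the ordinary way.

1. For each dose, multiply the desired calcitriol concentration by the final well volume and divide by the assayed stock concentration. This gives the volume of stock to add.
2. Multiply that volume by the measured lipid concentration, and record how much lipid each well receives.
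3. Prepare control wells with empty liposomes of the same composition at those lipid amounts. They will show whether the carrier itself alters cytokine release.
4. Prepare free calcitriol wells at the same drug concentrations, along with a control for its solvent.
5. Add buffer where needed so that the medium is diluted equally across the plate.
6. Incubate all groups for the same time, collect the supernatants, and plot cytokine release against the doses calculated from your assay.

Keep the DSPC batch and plate your macrophages as planned.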